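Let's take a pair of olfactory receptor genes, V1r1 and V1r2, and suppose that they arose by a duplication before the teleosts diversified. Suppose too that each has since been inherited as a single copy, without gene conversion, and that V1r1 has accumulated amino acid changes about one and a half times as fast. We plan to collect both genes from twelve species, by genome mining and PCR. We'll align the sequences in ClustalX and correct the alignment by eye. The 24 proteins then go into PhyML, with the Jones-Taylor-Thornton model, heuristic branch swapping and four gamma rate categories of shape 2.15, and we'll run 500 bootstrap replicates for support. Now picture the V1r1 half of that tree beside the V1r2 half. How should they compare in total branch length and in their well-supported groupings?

Branch length measures inferred amino acid substitutions per site, so it reflects rate multiplied by time. Both genes passed through the same speciations in the same twelve species, making elapsed time equal. Without a rate difference, the two halves would have similar total lengths.

Repeated substitutions could hide some of the faster gene's change, especially if the fixed gamma shape understates variation among sites. The model corrects for most multiple hits, however, and erasing a 50% difference would require severe saturation, which is unlikely for alignable teleost orthologues. Modest compression of the ratio is more plausible.

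Conflicting groupings could arise from long-branch attraction or incomplete lineage sorting. A 1.5-fold difference applying across a whole paralogue gives little reason for attraction. Lineage sorting mainly affects short internal branches, where one receptor protein usually provides weak support anyway. Single-copy inheritance without conversion removes the main other sources of conflict.

The V1r1 half should therefore have roughly 1.5 times the total branch length of the V1r2 half, excluding the branch connecting them. Each paralogue should form its own clade, and their well-supported groupings should agree with each other and with the species tree. Differences should lie mainly at poorly supported nodes, with some groupings resolved by only one gene.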